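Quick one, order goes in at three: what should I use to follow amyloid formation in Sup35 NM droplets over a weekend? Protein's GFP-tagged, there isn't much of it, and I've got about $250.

Order 0.2 µm cellulose acetate membrane and follow SDS resistance with a filter trap, assuming you can borrow a dot-blot manifold. NM amyloid survives 2% SDS at room temperature and stays on the membrane, while liquid droplets dissolve and wash through. Your GFP provides the readout, it takes about a microgram per spot, and a small pack should fit your budget. Add low-binding tubes if you have none. I'd skip thioflavin T here, because its emission overlaps GFP.

Set up a separate 5 to 10 µL reaction per time point, since droplets settle and stick, and keep the tubes tightly sealed. Try 0, 1, 2, 4, 8, 24, 48 and 72 hours, staggering the starts from freshly thawed aliquots so that they finish together. Add 100 to 200 µL of buffer with 2% SDS, leave for ten minutes, filter, and wash twice with 0.1% SDS. Image on a gel scanner's GFP channel, or use anti-GFP if it's faint. Don't heat the samples, as that destroys both the fibrils and the fluorescence. Use fresh droplets as your negative control and NM rotated overnight as your positive.

If there's no manifold, run the unboiled samples on ordinary SDS-PAGE and scan for GFP. Amyloid stays in the well, so the monomer band fades as conversion proceeds, and you needn't buy anything.

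If it has to run unattended, a red amyloid dye such as Amytracker 680 is the better choice, provided the price and delivery work. Read whole wells in a sealed low-volume plate and take the half-time of the rise. A sealed imaging chamber may show where fibrils start, but check it against that curve before using it for timing, since droplets might stain from the outset and look unchanged as amyloid forms. Check the first and last points for SDS resistance too. Either way, save a few microlitres of the final sample without SDS to confirm fibrils by EM.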